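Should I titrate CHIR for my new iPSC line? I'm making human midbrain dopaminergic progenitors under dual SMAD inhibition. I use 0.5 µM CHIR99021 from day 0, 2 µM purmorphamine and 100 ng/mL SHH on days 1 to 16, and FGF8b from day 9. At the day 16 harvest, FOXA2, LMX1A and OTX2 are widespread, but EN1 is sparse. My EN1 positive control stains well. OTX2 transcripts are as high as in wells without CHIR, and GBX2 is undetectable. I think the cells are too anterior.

Yes, go ahead and titrate CHIR. This staining pattern can also arise when purmorphamine is removed after about a week, since FOXA2 spreads before Hedgehog stimulation has finished supporting EN1. Your cells have purmorphamine from day 1 right up to harvest, so that explanation does not apply.

Your reading fits the data. FOXA2, LMX1A and OTX2 are also expressed in ventral territory just anterior to the midbrain, and unchanged OTX2 transcripts suggest that WNT activation is too weak to move the cells caudally.

Try a small series of starting concentrations, such as 0.5, 0.7, 0.8, 1.0 and 1.2 µM, leaving the other factors and the harvest day as they are. Look for a modest dip in OTX2 transcripts without induction of GBX2. Within that range, pick the dose that gives the largest share of nuclei staining for both EN1 and LMX1A, with FOXA2 retained.

Too much CHIR produces anterior hindbrain, which also expresses EN1. Check that your EN1-positive cells contain OTX2 and that KROX20 stays low, then repeat the best dose in independent differentiations.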